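Printing into a bath of gelatin particles is meant to support a soft hydrogel until it sets. Stiffness estimated from castings of the same gelatin methacryloyl ink, however, can be far too high, probably because trapped particles melt away and leave the print porous.

Cholesterol assays invite a similar error. The transporter ABCA1 handles much of the cholesterol that macrophages release into human serum, but little with mouse serum, possibly because its preferred acceptor is scarcer. Both estimates run high because the reference had more of the quantity being estimated.

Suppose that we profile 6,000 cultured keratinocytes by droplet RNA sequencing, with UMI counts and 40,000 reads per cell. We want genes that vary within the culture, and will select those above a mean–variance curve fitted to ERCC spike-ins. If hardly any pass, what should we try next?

The noise estimate comes from a stand-in, and whatever a stand-in has in excess gets credited to the real subject. Spike-ins occupy the place of the castings and the human serum, though no mechanism is shared. They can fluctuate far more than endogenous transcripts, for reasons unknown, so a varied culture could look uniform.

Reanalyse before sequencing more. Without biological variation, endogenous counts can be almost exactly Poisson given each droplet's total, so no fitted dispersion is needed. Remove the spike-ins and total the remaining counts, N, in each of the n cells. From each gene's counts k, calculate M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Compare V/M with ratios simulated from Poisson(N × M), controlling the false discovery rate. Because reports are mixed, test whether a homogeneous RNA control gives ratios near one on your platform.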